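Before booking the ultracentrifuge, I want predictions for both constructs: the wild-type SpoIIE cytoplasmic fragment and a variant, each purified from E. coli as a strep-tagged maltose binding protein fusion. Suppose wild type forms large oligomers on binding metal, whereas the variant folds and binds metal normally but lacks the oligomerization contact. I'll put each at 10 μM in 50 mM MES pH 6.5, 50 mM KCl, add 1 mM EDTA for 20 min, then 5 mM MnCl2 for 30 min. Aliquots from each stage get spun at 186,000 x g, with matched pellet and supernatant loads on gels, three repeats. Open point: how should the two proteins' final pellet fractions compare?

Your 1 mM EDTA will take up about 1 mM of the manganese, leaving roughly 4 mM available, so metal is ample for 10 μM protein. The main question is whether that much could aggregate both proteins nonspecifically. To erase the contrast, it would have to precipitate much of a normally folded variant within 30 min. That seems unlikely: manganese binds protein surfaces fairly weakly, maltose binding protein favours solubility, and there is no His tag to promote metal bridging. At pH 6.5, manganese hydroxide formation and air oxidation are negligible too. Your variant already controls for this, since it shares nearly all the same surface.

A long spin of a small volume can also bring down some unassembled fusion, but that background should be similar for both proteins and will show in your earlier aliquots.

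I expect wild type to have a clearly larger final pellet fraction, rising after manganese addition, while the variant stays mostly in the supernatant, near its EDTA baseline. Compare pellet divided by pellet plus supernatant at each stage. For extra confirmation, add about 10 mM pH-adjusted EDTA to a final aliquot before spinning, as a return to the supernatant would show that assembly is reversible.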